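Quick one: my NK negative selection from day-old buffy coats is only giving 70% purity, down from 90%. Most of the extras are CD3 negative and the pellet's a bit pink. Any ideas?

Most likely you have granulocytes plus red cell carryover. As blood sits overnight, neutrophils become less dense and stay at the Ficoll interface, where they can overwhelm the depletion cocktail. Red cells also separate less cleanly, which explains the pink pellet.

To check, stain the product for CD45, CD235a, CD66b, CD14, CD3 and CD56 with a viability dye. Red cells are CD45 negative and CD235a positive, while granulocytes are CD66b positive with high side scatter. Don't rely on CD16, since neutrophils carry it too. If purity returns to 90% within live CD45 positive singlets, it's just red cells and your selection is fine. Lots of CD14 positive cells would instead suggest an overloaded kit or platelet clumping.

Next time, keep the buffy at room temperature, dilute it two- to fourfold in PBS with 2 mM EDTA, and spin over room-temperature Ficoll at 400 g for 30 minutes with the brake off. Collect the interface narrowly, then wash once or twice at 120 to 200 g for 10 minutes to remove platelets. If it's still pink, use red cell depletion beads, or 3 to 5 minutes of ACK if your kit allows it. Beads are preferable before functional assays, as ammonium chloride can dampen killing. Count all nucleated cells when calculating reagent volumes, and add a second magnet pass.

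If granulocytes persist, add CD15 or CD66b depletion, which can also rescue your current prep at some cost in yield. The most dependable fallback is to get same-day buffies and prepare PBMCs on arrival, freezing them if selection has to wait.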